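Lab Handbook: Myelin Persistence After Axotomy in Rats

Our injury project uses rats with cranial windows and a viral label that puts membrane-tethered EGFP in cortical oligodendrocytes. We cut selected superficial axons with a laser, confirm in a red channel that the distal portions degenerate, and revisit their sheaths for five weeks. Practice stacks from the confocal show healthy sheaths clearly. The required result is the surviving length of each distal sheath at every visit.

A quick sum of confocal fragments would probably record surviving membrane as lost. After axon loss, bright remnants can stay attached through strands too dim for confocal detection.

1. Book the two-photon microscope for every visit and excite EGFP at 920 nm, because this mode can reveal the strands.
2. Establish power, averaging, and threshold on sheaths already lacking axons, since settings chosen on healthy myelin may hide faint membrane.
3. Register each stack to its baseline trace, so that you know where to search.
4. Examine apparent breaks slice by slice at raised contrast, because projections can obscure weak signal.
5. Include the strands in the length, since they are part of the sheath. Remove only retracted ends and empty gaps over about 1.5 µm, our working cutoff.
6. Record 100 × current length / baseline length, so that different sheaths are comparable.
7. Image some injured and healthy sheaths both ways in one sitting, because the bias has only qualitative support. A confocal deficit limited to injured sheaths estimates its size in our rats.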